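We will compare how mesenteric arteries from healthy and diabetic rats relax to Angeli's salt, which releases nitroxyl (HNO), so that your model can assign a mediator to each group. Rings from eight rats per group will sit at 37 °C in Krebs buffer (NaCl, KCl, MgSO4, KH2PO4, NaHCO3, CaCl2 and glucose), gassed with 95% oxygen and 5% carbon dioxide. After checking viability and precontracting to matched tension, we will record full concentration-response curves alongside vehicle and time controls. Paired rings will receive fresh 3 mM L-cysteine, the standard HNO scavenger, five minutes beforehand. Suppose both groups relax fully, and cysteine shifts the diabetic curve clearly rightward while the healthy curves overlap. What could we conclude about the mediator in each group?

The usual reading would assign HNO to the diabetic rings and something else, probably nitric oxide, to the healthy ones. That depends on what actually reaches the tissue. Angeli's salt decomposes within minutes at 37 °C, releasing nitrite as well as HNO. Nitrite is a weak dilator in oxygenated buffer, so it should matter only at the highest doses. Unequal tone and fading contraction are also unlikely explanations, given the matched tension and time controls.

The buffer is harder to dismiss, because it contains no EDTA or other chelator. Ordinary salts carry trace copper, which oxidises HNO to NO, and abundant oxygen can reoxidise the copper so that it acts repeatedly. Both groups may therefore receive a mixture of HNO and NO generated in the bath. Cysteine at 3 mM should trap HNO rapidly, but it also binds and reduces copper and can enhance or prolong NO responses through nitrosothiol chemistry. Overlapping curves could thus reflect lost HNO activity offset by enhanced NO activity.

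Would sharing the same buffer cancel this out? Only if both tissues responded to the mixture alike. Diabetic arteries commonly make more superoxide, which destroys NO rapidly while largely sparing HNO. Healthy rings could respond well to bath-derived NO, while diabetic rings depend on the remaining HNO and so show the cysteine shift. We could then see the proposed pattern even if both would respond directly to HNO when given it cleanly. Full relaxation does not separate these possibilities, since both species can produce it.

We could reasonably infer an HNO contribution in diabetic rings, but should leave the healthy mediator unassigned. We cannot be sure that conversion in the bath explains the pattern, but it is plausible enough that the model should not encode a disease-related switch. Before assigning mediators, we should repeat the comparison with a chelator such as EDTA at about 25 µM, and include paired rings with the NO scavenger carboxy-PTIO.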